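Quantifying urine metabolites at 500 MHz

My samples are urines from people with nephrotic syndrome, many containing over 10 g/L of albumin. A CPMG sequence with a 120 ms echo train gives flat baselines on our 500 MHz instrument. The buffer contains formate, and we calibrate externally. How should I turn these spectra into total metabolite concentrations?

Albumin has disappeared from your baseline, but it still binds metabolites, whose integrals will therefore read low. For rapidly exchanging compounds, line broadening tracks the shortfall. The factor 1 + 0.567 × broadening belongs to 600 MHz and 80 ms, so you need your own calibration.

Titrate albumin from 0 to 18 g/L into about 6 mM TSP containing formate, using your sequence. At each point, calculate broadening as TSP's gain in half-height width, in Hz, minus formate's gain, which reflects shimming. Regress the ratio of protein-free to observed TSP area against that broadening.

Next, measure each metabolite's broadening in each urine the same way, relative to well-shimmed, protein-free standards matched for buffer, temperature and apodization. Calculate total = dilution-adjusted concentration × (slope × broadening + intercept).

One line can serve different metabolites up to factors of about three, and it already includes T₂ loss. It fails for slow exchange, unresolved overlap and peaks that vanish, as hippurate's can. Confirm your new calibration with methanol-extracted aliquots.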